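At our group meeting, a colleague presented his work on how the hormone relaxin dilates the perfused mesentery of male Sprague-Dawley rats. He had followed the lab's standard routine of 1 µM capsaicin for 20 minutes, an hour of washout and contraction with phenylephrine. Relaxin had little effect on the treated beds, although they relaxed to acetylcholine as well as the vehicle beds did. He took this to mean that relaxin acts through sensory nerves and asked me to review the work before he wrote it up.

His traces would look the same if relaxin acted only through endothelial nitric oxide (NO). Capsaicin discharges calcitonin gene-related peptide (CGRP), which opens pannexin-1 channels in the endothelium and can leave almost no stimulated NO an hour later. Acetylcholine keeps working through newly recruited prostanoids and continuing hyperpolarization. Waiting longer may not help, because NO synthase expression drops by three hours. The evidence comes from a single laboratory, so I recommended these checks, each with time-matched vehicle beds.

The priority is an acetylcholine test that depends on NO. He should run 10 µM indomethacin for 15 minutes and continue it, contract with 70 mM KCl in place of equimolar sodium, and deliver 100 nM acetylcholine for one minute. Readings are needed before capsaicin and when relaxin is due. Omitting indomethacin would preserve the masking. Since potassium excites nerves, companion beds are best.

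Second, he should give the NO donor SNAP at 300 nM for two minutes. An intact donor response beside a diminished acetylcholine response places the defect in the endothelium. Such beds belong in the results as a treatment effect.

Third, he should test relaxin on phenylephrine tone with and without 100 µM nitro-L-arginine, given for at least 45 minutes. Indomethacin stays in, because blockade lasting over an hour brings in prostanoids too.

Fourth, with both inhibitors and equal tone, he should subtract the capsaicin group's percentage relaxation from the vehicle group's. A lasting gap favors nerves. A closed gap fits NO loss, or nerves and NO acting in series.

Fifth, he needs evidence without capsaicin, using either 300 nM CGRP(8–37) or beds taken seven days after painting the superior mesenteric artery with 10% phenol. Phenol also harms sympathetic nerves, and it requires shams and confirmation that capsaicin dilation is gone while CGRP dilation survives.

He could also protect NO with CGRP(8–37), starting 15 minutes before capsaicin and continuing throughout, then verify desensitization and antagonist washout. Meanwhile, he can claim only "capsaicin-sensitive" dilation, mediated by either nerves or endothelial NO.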